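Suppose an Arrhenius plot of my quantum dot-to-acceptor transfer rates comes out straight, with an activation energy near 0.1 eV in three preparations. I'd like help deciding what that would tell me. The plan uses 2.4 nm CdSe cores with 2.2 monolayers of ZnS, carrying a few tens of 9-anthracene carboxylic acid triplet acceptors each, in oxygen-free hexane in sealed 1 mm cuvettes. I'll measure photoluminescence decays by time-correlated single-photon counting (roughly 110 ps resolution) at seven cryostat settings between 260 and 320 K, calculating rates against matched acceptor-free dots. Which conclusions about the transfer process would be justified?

Each exciton cools within picoseconds, then emits, becomes trapped or reacts with an acceptor. Anything lost within about 110 ps escapes your measurement, but 2.2 monolayers of ZnS should slow transfer to roughly nanoseconds or longer, even with tens of acceptors. Little transfer will be missed, and your matched dots account for intrinsic losses.

The remaining rate depends on how many acceptors are bound. Your slope corresponds to about a 2.3-fold increase from 260 to 320 K, so coverage would have to more than double on warming to mimic it. Carboxylate binding and poor solubility in hexane favour staying attached, and warming should, if anything, release acceptors.

Once the exciton leaves, photon counting loses sight of it. It could become a triplet directly, or a charge-separated state that then forms a triplet or recombines. All these routes shorten the emission, which limits the mechanistic claim.

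You could justifiably report thermally activated, acceptor-induced quenching with an apparent barrier near 0.1 eV. Since direct triplet transfer is downhill by roughly 0.5 eV, an uphill charge-transfer intermediate is plausible, but a reorganisation barrier could also give a straight plot. Establishing the route and triplet yield requires transient absorption comparing dot recovery with anthracene triplet growth.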